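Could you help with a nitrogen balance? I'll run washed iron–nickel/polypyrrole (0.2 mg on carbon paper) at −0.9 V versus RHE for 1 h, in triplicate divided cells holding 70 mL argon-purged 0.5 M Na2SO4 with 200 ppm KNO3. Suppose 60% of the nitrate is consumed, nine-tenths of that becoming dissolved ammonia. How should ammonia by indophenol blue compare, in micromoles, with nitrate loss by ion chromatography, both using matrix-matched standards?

Expect about 75 µmol of ammonia against about 83 µmol of nitrate lost per cell.

Taking 200 ppm as 200 mg/L of KNO3, your 70 mL contains 14 mg, or 138 µmol. Consuming 60% removes 83 µmol and leaves 55 µmol. Nine-tenths of the loss gives 75 µmol of ammonia, with the remaining 8 µmol of nitrogen in other forms, such as nitrite or gaseous products. Your ion chromatograms should show how much is nitrite.

Could the polypyrrole be supplying the ammonia? Even if the entire 0.2 mg were polymer and released all its nitrogen, it would provide only about 3 µmol, or 4% of the expected amount. Background from air and clean reagents is typically in the micromolar range, roughly a micromole or less in this volume. Neither would materially alter the balance.

The ammonia will be about 1.1 mM, so dilute it roughly twentyfold in electrolyte for the indophenol assay. After correcting for dilution, the two methods should give a molar ratio close to 0.90.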